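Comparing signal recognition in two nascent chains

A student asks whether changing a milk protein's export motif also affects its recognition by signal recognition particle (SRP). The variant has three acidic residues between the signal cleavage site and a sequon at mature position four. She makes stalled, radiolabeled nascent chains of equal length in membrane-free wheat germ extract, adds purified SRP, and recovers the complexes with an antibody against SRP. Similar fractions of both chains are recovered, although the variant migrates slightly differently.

A hasty interpretation would blame the mobility difference on a missing glycan and reject a sound comparison. That concern belongs to reactions containing ER membranes. There, acidic residues just before a sequon near the cleavage site can prevent glycosylation without impairing cleavage. The mutant then runs 2–3 kDa below wild type, whose working export motif need not obstruct glycosylation. The effect is inconsistent across proteins and laboratories, and should be checked in such reactions with matched glycan-free standards and Endo H.

This extract contains no membranes, so it supplies neither oligosaccharyltransferase nor signal peptidase. Both chains are uncleaved and unglycosylated. A small mobility difference is unsurprising, because changes in charge can affect migration in SDS gels.

The standard analysis therefore applies. For each chain, subtract the signal recovered without added SRP from that recovered with it, and divide by the input, correcting for the fractions loaded. Compare these values across replicates at SRP concentrations below saturation. Similar values indicate that the substitution has no detectable effect on signal recognition under these conditions.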